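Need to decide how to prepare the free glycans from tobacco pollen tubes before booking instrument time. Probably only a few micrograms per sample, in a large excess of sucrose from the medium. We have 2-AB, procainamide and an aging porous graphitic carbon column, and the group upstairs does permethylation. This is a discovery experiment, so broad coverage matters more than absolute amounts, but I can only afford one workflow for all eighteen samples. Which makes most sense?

I'd use procainamide labeling with amide HILIC and positive-mode MS/MS, adding fluorescence detection if available. Sucrose has no reducing end, so it won't label, and procainamide ionizes much better than 2-AB. This does mean buying or borrowing an amide column.

- Remove most of the sucrose first. If you want glycans inside the tubes, rinse them quickly on mesh with isotonic mannitol and extract with hot 70% ethanol, then evaporate it.
- Load the aqueous extract or medium onto a graphitized carbon cartridge. Wash with water and about 2 to 3% acetonitrile, then elute with 40 to 50% acetonitrile containing 0.05% TFA. Neutralize before drying. Expect to lose some disaccharides and trisaccharides.
- Label in about 20 µL of 70:30 DMSO and acetic acid containing 0.4 M procainamide and 1 M sodium cyanoborohydride, for two hours at 65 °C in a fume hood.
- Remove excess label by HILIC solid-phase extraction, then run roughly 80 to 50% acetonitrile over 45 minutes against 50 mM ammonium formate, pH 4.4.

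The cleanup matters because both pollen invertase and the acidic labeling conditions split sucrose into reducing sugars that consume label. Before booking, try one spare culture spiked with a maltooligosaccharide ladder and an acidic standard, and check the washes for losses. Process unused medium too, since trace oligosaccharides in sucrose could rival your sample. For the real batch, add an internal standard, randomize the order and inject a pool every six samples.

The main blind spot is nonreducing glycans, including the raffinose family. If those matter, choose unlabeled analysis on graphitic carbon, diverting sucrose to waste, provided your column gives stable retention with standards. It could also separate the labeled samples if you can't get an amide column. Permethylation is better for branching and linkage questions, but it derivatizes residual sucrose too, so I'd save it for following up a specific discovery.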